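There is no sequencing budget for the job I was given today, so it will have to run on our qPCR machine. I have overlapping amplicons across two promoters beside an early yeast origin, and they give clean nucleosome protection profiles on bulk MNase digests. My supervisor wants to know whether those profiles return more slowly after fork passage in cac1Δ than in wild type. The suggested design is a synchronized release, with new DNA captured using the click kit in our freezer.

First, I must replace EdU capture with isotope density separation in both strains. Release into 50 μM EdU can set off the checkpoint and cripple S phase in cac1Δ even though wild type copes. That happens in the flask, so neither a qPCR readout nor a later harvest escapes it.

I'll feed the cultures ¹³C₆,d₇-glucose and ¹⁵N-ammonium sulphate until their DNA is heavy throughout. The deuterium helps such short fragments separate. After 90 minutes in alpha factor, they get another hour arrested in light medium, then a light release at 23°C. I'll fix a series from roughly 33 to 80 minutes, digest, and spin the purified DNA in CsCl at 1.4 g per gram of Tris-EDTA. From about 20 fractions, I'll dialyse the heavy-light and heavy-heavy pools and compare their amplicon profiles as replicated and unreplicated chromatin.

I'll get around a third of EdU's enrichment and miss the first five minutes or so. Simply lowering the EdU dose is tempting but unvalidated, and the sensitivity itself is described only qualitatively. Before trying that, I'd need to compare S-phase timing and checkpoint activity against untreated cells.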